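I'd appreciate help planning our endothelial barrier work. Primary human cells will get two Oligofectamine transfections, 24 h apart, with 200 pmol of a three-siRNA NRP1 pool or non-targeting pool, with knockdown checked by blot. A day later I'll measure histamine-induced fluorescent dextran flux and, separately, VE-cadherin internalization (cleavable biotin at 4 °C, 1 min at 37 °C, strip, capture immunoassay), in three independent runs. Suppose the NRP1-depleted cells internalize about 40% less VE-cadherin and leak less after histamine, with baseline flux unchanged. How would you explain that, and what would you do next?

Your internalization assay measures biotinylated VE-cadherin that survives stripping, so less starting surface protein could mimic slower uptake. A 40% drop in that pool would explain the whole result, although unchanged baseline flux argues somewhat against major junction disruption. Incomplete stripping also matters when only a minute's uptake is measured, but equal background would shrink your difference. An unstripped sample and a stripped sample kept cold for each condition settle both points. If uptake were really unchanged, the background-subtracted fraction internalized would match.

Off-target silencing could affect both readouts, and neither the blot nor the non-targeting pool excludes it. However, pooling dilutes each sequence's individual effects, and an unintended target would have to reduce both uptake and stimulated leak while sparing the resting barrier. That is less likely than an effect of NRP1, a receptor involved in adhesion protein trafficking and permeability.

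I would read the result as NRP1 promoting VE-cadherin endocytosis, with its depletion leaving junctions harder for histamine to open. Unchanged baseline flux fits, because slower turnover need not tighten an already sealed monolayer. The causal connection remains an inference, particularly as your uptake assay includes no histamine.

Next, rescue both phenotypes with siRNA-resistant NRP1 and measure uptake with and without histamine over roughly 1 to 10 minutes, normalized to surface VE-cadherin. Check histamine-evoked calcium or myosin light-chain phosphorylation too. Preserved signalling with reduced uptake would place the defect at junction turnover, and NRP1 co-precipitation with VE-cadherin would support a physical link.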